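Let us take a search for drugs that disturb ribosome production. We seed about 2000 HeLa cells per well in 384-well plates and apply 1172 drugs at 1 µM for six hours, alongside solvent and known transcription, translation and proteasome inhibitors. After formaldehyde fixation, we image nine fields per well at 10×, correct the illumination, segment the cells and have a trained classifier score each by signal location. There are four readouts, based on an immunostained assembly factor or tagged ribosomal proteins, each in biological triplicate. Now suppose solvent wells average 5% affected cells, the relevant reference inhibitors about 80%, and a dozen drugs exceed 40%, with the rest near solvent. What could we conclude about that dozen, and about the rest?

Scoring by signal location was developed on flat, adherent cultured cells. It relies on separable cells, resolvable compartments and enough traffic through the pathway for a block to redistribute the marker. HeLa cells meet these requirements: they form a monolayer at this density, have nucleoli large enough to see at 10×, and make ribosomes fast enough for a disturbance to show within six hours.

Variation in dispensing, imaging or classification could produce chance hits or hide real ones, but it would have to be very large. Nine fields should capture at least several hundred cells, giving a sampling error of roughly one percentage point at a 5% baseline. Real well variation will be greater, yet the hits lie more than 35 points above solvent in a triplicate screen. With references near 80% and over a thousand drugs near baseline, noise is an implausible explanation for the dozen and would conceal only weak effects.

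A more relevant limit is specificity. Ribosome assembly depends on transcription, protein supply and protein turnover, as the reference inhibitors demonstrate, so a drug can shift these markers without binding any assembly component. That still counts as disturbing ribosome production. An individual compound could also mislead the classifier by fluorescing or rounding the cells, but this should be apparent in the stored images and is unlikely to explain the whole set at 1 µM for six hours.

The dozen are therefore credible hits that alter the localisation of ribosome biogenesis markers and probably disturb ribosome production, directly or indirectly. Their patterns across the four readouts can suggest the affected stage, while dose responses and measurements of pre-rRNA synthesis and processing would help establish mechanism. The rest caused no substantial change in these readouts in HeLa cells at this dose and time, which leaves open activity at higher doses, after longer exposure or in other cells.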